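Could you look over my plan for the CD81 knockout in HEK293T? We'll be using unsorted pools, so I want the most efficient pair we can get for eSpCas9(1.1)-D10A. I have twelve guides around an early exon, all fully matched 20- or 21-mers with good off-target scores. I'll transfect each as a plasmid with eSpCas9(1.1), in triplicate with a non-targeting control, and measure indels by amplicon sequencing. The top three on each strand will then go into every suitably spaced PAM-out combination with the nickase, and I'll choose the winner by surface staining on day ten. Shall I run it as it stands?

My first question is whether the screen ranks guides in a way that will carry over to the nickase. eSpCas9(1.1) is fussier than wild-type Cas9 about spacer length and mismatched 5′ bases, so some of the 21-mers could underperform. Would they also underperform in a nickase pair? The fidelity mutations are shared, but round one asks a guide to cut both strands alone, while the final editor asks it to nick one strand beside a partner. Those tasks needn't rank guides alike.

Reasoning stops there, and experimental results have to supply the answer. Guides that are weak with the eSpCas9(1.1) nuclease can work well with its D10A version, and a poorly cutting, fully matched 21-mer can even belong to the best pair. The evidence is limited to a few targets and rescue isn't guaranteed, but your filter could remove the winner.

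Could you just keep four guides per strand? That still discards the poorest cutters, and even a guide with background nuclease activity can work in a pair. More replicates would only measure the wrong property more precisely. Screening single guides with the nickase wouldn't help either, since lone nicks give too few indels to rank.

I would therefore replace the first round with a direct pair screen. From all twelve guides, list the PAM-out pairs up to roughly 100 bp apart, giving each guide several partners where possible. Transfect these with eSpCas9(1.1)-D10A, in triplicate with your non-targeting control, and choose by day-ten CD81 staining. No guide should be excluded on nuclease activity or spacer length alone.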